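To find herbicide-resistant versions of a plant enzyme, researchers make yeast depend on it and see whether herbicide stops growth. But acid medium helps some herbicides and hinders others, probably partly by altering uptake, so one medium for all can produce false resistance.

False insensitivity also arises in poppy seedlings. A peptide that triggers immunity should slow their growth, but the sucrose medium borrowed from Arabidopsis can hide this, possibly by paying for the defence. Both assays shortchange whatever works best under other conditions.

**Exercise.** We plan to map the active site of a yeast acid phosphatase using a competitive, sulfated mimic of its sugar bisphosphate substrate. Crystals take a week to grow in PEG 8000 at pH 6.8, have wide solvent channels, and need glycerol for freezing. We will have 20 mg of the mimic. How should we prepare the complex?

**Solution.** Mother liquor is the borrowed medium here, and an empty site would be the false negative. A sulfated phytase inhibitor can lose around a hundredfold in potency across 2.5 pH units and be absent from crystals at a pH where substrate binds. Whether this phosphatase behaves similarly needs testing.

Measure IC50 at fixed substrate, from pH 6.8 to well past the activity optimum. Unlike the yeast, crystals need not grow in the test condition, so grow them as usual. Then transfer them to the most inhibitory pH they tolerate, in fresh, concentrated buffer nearly saturated with mimic. Maintain that pH, buffer and ligand concentration when adding glycerol.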